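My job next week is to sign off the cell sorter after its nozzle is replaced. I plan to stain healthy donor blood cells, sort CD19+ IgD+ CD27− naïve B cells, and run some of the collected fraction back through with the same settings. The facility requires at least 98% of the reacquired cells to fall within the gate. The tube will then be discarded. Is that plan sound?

What does this purity figure have to prove? Rerunning the sorting markers would be inadequate if I wanted to show that the cells were biologically naïve. In computational CITE-seq gating of human blood, a sizeable share of IgD+ CD27− cells can be classified as memory, which can distort disease comparisons. Results aren't consistent across labs, and fluorescence sorts seem far cleaner, though evidence is thin. Anyone comparing donor groups should therefore check heavy-chain mutations in their own fractions.

My cells are going in the waste, though. The only claim is that the machine puts the requested events in the tube, and reanalysis on the same markers tests exactly that. A memory cell that falls inside my gate and gets collected is a correct sort. Neither sequencing nor additional gates would tell me more about the nozzle.

So the plan is sound. I'll set the CD27 boundary with a fluorescence-minus-one control, sort, flush the sample line to avoid carryover, and reacquire. If the fraction meets the 98% requirement, I'll return the sorter to service.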